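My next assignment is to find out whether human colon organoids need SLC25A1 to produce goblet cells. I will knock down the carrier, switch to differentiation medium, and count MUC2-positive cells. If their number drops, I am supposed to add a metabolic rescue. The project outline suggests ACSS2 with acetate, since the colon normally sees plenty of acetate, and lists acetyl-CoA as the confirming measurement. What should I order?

I can't let acetyl-CoA confirm anything about fate. ACSS2 raises it in primary human airway basal cells, yet adding ACSS2 and acetate to their SLC25A1 knockdown cuts ciliation further. What partly restores those cultures is citrate admitted through SLC13A5.

Colon cells may respond differently to acetate, but the citrate route is my best starting point. I'll express SLC13A5 in the knockdown organoids, grow them with and without citrate, and check that intracellular citrate climbs. Goblet cell counts will tell me whether it works, even partly. I'm ordering the transporter construct and citrate.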